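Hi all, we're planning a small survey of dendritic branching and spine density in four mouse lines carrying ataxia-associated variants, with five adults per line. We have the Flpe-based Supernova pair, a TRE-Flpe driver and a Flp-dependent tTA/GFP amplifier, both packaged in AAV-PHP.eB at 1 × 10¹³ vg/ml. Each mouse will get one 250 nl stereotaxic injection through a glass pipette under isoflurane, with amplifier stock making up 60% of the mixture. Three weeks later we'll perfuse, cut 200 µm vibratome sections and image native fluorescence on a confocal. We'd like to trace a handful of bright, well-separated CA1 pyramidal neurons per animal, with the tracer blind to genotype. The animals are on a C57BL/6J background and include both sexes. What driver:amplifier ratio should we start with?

The ratio has to limit how many cells start the feedback loop, since the amplifier supplies the brightness. At 60% of the mixture, it delivers 1.5 × 10⁹ genomes per injection, so cells near the tip should receive many copies. A little Flpe leak can then switch a cell fully on, and a ratio like 1:10 risks a thicket. Heavy dilution should mostly reduce the number of cells rather than their brightness.

Before injection, though, very dilute driver can stick to plastic and glass, which could make the yield erratic. Once in the brain, the capsid doesn't worry me, because PHP.eB works in C57BL/6J and you're bypassing the blood-brain barrier anyway. Some virus may reflux into cortex or reach the dentate, but you can recognise CA1 pyramids by position and shape.

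Inside the cell, could the amplifier light up without Flpe? Some genomes can recombine during plasmid growth or packaging, and at this dose even a small fraction could label cells regardless of driver dilution. I have no evidence that your lot does this, but it's cheap to test. After that, native GFP should survive ordinary perfusion well enough for spines. Sectioning at 200 µm will cut some branches, but that affects which cells you trace, and no ratio will change it.

I'd start at 1:1,000 driver:amplifier by genome copies. Dilute the driver about 1:670 in PBS with 0.001% Pluronic F-68, then mix two parts with three parts amplifier stock, giving 6 × 10⁹ and 6 × 10¹² vg/ml. I'm confident that strong dilution is right, but the best value could lie tenfold either way because leak varies between preparations. So before using the variant mice, run a three-week wild-type pilot at 1:100, 1:1,000 and 1:10,000, and include an amplifier-only injection at the same dose.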